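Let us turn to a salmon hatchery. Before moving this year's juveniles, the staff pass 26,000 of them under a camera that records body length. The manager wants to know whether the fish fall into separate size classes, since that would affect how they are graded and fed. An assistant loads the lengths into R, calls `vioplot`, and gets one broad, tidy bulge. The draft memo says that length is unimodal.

Two real peaks can become one when you smooth them. For equal Gaussian groups with spread σ and a Gaussian kernel of bandwidth h, the valley survives only if the means differ by more than 2√(σ² + h²). Default `vioplot` can erase it at around two and a half within-group standard deviations, even with this many fish, and a textbook bandwidth formula won't tell you what the software did. So that bulge cannot support the memo.

What should the assistant do? First, run `diptest::dip.test(x)` on the unrounded lengths. A small p-value counts against unimodality, whatever the violin shows. Next, redraw with `DataVisualizations::MDplot` and a fine histogram, distrusting little ripples. Then overlay a Gaussian centred on the median with standard deviation IQR/1.349. Shoulders or a flat top hint at a mixture.

If nothing appears, simulate 26,000 lengths from one group, and from two groups two to three standard deviations apart, testing about 100 times per setting. Write "no evidence of multimodality", naming the test, the plot and the separation you could have detected.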